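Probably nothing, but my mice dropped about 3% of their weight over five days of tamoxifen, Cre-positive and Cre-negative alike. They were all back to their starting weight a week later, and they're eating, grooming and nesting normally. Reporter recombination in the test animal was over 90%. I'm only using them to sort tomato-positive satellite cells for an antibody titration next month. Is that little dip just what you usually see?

Yes, a dip of about 3% is common during five days of tamoxifen. The drug reduces appetite a little, and daily handling and the oil vehicle can contribute. Seeing it in both genotypes, with full recovery and normal behavior, fits an ordinary dosing effect.

With recombination above 90%, go ahead with the sort next month. The tomato label is permanent, so they won't need another dose. Just log the weights and carry on with routine checks. Keep a Cre-negative littermate for setting the tomato gate, and save some unstained tomato-positive cells for compensation, since the signal is very bright and spills into neighboring channels.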